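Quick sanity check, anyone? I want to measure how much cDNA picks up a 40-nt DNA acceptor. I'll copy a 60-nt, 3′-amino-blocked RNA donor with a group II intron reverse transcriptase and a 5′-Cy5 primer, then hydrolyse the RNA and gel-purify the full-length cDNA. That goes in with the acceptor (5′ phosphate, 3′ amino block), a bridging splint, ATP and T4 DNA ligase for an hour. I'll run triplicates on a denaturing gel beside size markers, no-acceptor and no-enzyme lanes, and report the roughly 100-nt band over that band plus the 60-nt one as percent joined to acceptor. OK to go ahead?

The scanner registers Cy5 fluorescence at each position in the gel, and the only Cy5 is on the primer. Each cDNA therefore contributes one dye, whatever its length, while the acceptor and splint are invisible. For the band ratio to mean percent joined, the upper band must be cDNA covalently attached to acceptor, the lower band must be unjoined cDNA, and no substantial labelled product can fall elsewhere.

The identity of the upper band needs the most attention, because group II intron reverse transcriptases switch templates readily. The enzyme could run from one donor onto another and make longer cDNA without any ligation. Here, however, the donor's 3′ block discourages switching, and the full-length cDNA is gel-purified before it meets the acceptor. That step removes longer copies, unextended primer and the reverse transcriptase itself. Any long contaminant that survived would appear in both control lanes.

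The ligase has few alternatives to the intended reaction. The cDNA's 5′ end is occupied by dye, so it cannot circularise or join another cDNA. The acceptor's 3′ end is blocked, so a second acceptor cannot be added. A complex held together only by the splint should separate on the denaturing gel, and the no-enzyme lane would expose any that persisted. Growth from 60 to about 100 nt that requires both ligase and acceptor thus has one reasonable interpretation.

The lower band may include cDNAs carrying a few untemplated 3′ nucleotides, which this class of enzyme adds and gel purification may not remove. Those molecules could align poorly on the splint and reduce the yield. They are nevertheless cDNAs that failed to pick up acceptor, so they belong in the denominator. They would complicate a claim about the ligase's efficiency on perfectly matched ends, but the stated quantity is the fraction of this preparation joined in an hour.

Each step from fluorescence to percent joined is supported by the end chemistry, the purification or an existing control. Go ahead as planned.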